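Dear student,

A quick glance at a crystal structure can persuade you that a quinoline N-oxide sits in the protein just as it left the bottle. Its oxygen may actually have shifted to a ring carbon, probably during X-ray exposure, so that you would describe the contacts of the wrong isomer.

Peptide measurements mislead in a related way. A falling signal looks like enzyme cleavage, when contaminants in an isotopic tag may have attached iodine to the peptide. In both, the method itself seems to have edited the specimen. Keep that in mind for your synthesis.

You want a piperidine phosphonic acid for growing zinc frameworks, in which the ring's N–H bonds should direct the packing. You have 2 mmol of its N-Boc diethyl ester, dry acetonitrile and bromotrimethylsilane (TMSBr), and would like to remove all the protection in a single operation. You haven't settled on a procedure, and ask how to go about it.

A single operation leaves the bare molecule exposed to everything generated along the way. Your counterpart to the iodinating contaminant is ethyl bromide, and its target is the piperidine nitrogen. Some of your ligand could end up with an ethyl group where you intended a hydrogen. Purer reagent won't help, because the ethyl bromide comes from your own esters.

The amine can be alkylated even in an unheated, base-free mixture, so provide something else to alkylate. Use 3-mercaptopropyl silica together with triethylamine, which presumably helps the thiol react. Start with a tenth of your material, 0.6–0.8 mmol of thiol, 1.2 mmol of base, and 1.0 mmol of TMSBr added last at 0 °C. Stir at room temperature until deprotected, then filter, evaporate and hydrolyse in aqueous methanol. Desalt, and confirm that N-ethyl signals are absent before scaling up.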